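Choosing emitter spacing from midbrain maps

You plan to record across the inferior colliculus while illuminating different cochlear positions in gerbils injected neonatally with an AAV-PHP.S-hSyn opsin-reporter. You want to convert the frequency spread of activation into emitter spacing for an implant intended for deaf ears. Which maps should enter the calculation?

Most people would accept any ear with a fluorescent ganglion. However, at least one vector of this design also labels most inner hair cells in neonatally injected gerbil ears, so the maps could include input that deaf recipients lack.

Stain for reporter, parvalbumin and calretinin. Count all inner hair cells and the labelled ones, sampling each turn in about three treated ears and an untreated animal's ear. Use the maps if neurons are labelled beside a complete, unlabelled row. Otherwise, base spacing on adults deafened with kanamycin a week before receiving vector.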